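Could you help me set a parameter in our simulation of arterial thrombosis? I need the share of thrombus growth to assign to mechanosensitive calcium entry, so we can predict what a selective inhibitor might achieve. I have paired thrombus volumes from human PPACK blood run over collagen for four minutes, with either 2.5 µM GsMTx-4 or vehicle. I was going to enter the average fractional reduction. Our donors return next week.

That value could make your simulated inhibitor look too effective. Your GsMTx-4 concentration also weakens P2X1 calcium responses by around 40%, and P2X1 promotes thrombus growth in whole blood.

Next week, keep vehicle (C) and GsMTx-4, and add solvent-matched samples containing 1 µM NF449 alone (N) and with GsMTx-4 (NG). Verify that NF449 blocks P2X1 completely. For each donor, 1 − NG/N gives the GsMTx-4-sensitive fraction without P2X1, while (N − NG)/C scales that loss to untreated volume. Use whichever denominator matches your model, and vary the parameter, because the pathways can overlap.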